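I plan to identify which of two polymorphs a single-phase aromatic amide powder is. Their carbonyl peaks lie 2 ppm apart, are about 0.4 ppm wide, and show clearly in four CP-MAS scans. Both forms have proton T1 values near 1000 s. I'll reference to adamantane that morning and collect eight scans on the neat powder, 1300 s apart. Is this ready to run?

People often worry about referencing in a shift comparison, but a same-day adamantane calibration is good to far better than 2 ppm.

What catches my eye is the long pause between scans. Slow recovery restricts averaging, so faint signals stay buried, and that will happen in your spectrum too. If you wanted the weak peaks of a dilute guest, I'd suggest dry ball-milling with about 1.6 mol% CuCl2, which can take a T1 like yours down to about a second.

However, you only need the position of a peak that is visible in four scans. Slow proton relaxation doesn't move it, and nothing hidden in the noise could change the identity of a single-phase powder. Run it as planned, allow about three hours, and compare the carbonyl shift with the two known values.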